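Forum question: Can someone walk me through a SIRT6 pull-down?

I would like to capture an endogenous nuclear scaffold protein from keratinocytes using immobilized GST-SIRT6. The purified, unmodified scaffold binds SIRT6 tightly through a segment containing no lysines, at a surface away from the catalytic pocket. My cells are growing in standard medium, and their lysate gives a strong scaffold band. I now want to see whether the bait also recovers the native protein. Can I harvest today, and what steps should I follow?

Best answer: You can harvest today. The reason to delay a sirtuin pull-down is that some prey are recognized through an acylated lysine. Cellular sirtuins may remove that group before harvest, leaving plenty of protein but little that binds. Such prey call for about a day of nicotinamide treatment in culture, with untreated dishes for comparison. Your scaffold binds tightly when unmodified, through a lysine-free segment and outside the active site. Its binding does not need an acyl group, so an ordinary pull-down is appropriate.

1. Rinse the cells with cold PBS. Scrape them into cold 10 mM Tris-HCl pH 7.4, 150 mM NaCl, 1% NP-40, 10 mM NaF, 10 mM sodium pyrophosphate and 1 mM PMSF, with protease inhibitors.

2. Leave the suspension on ice for 30 minutes, then spin at 14,000 × g for 10 minutes in the cold.

3. Confirm that the scaffold is in the supernatant. Switch to a nuclear extraction only if it remains in the pellet.

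4. Measure the protein concentration and save a known fraction of the lysate as input.

5. Combine about 500 µg of lysate with 30 µg of immobilized GST-SIRT6. Prepare a matching tube with GST-only resin, and rotate both overnight at 4°C without added NAD⁺.

6. Wash each resin five times with cold lysis buffer, then elute by heating in SDS sample buffer.

7. Run the input and both eluates on one gel and blot for the scaffold. Stain the membrane for total protein to confirm that the bait and GST were present in comparable amounts.

8. Express the bound signal relative to input, and repeat with independent cultures.

A reproducible band on GST-SIRT6 that clearly exceeds the GST control means the bait captures the native scaffold. If recovery is poor, look at the usual causes, such as bait folding, resin loading and wash stringency.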